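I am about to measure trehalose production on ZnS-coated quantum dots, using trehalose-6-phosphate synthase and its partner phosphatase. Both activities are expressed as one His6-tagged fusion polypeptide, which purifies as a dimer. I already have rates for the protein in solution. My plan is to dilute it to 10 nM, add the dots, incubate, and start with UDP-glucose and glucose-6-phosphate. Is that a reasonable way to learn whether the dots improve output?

Yes, go ahead. Loading order can matter when separate tagged multimers cross-link particles, because it probably determines their neighbors. There, adding them in reaction order can beat premixing, though results are mixed and need checking for each cascade. Your two activities share one polypeptide and necessarily arrive together, so there is no enzyme order to choose. Combine the protein and dots as planned. Compare with dot-free protein in triplicate, keeping the protein concentration and incubation the same, and measure early rates without shaking.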